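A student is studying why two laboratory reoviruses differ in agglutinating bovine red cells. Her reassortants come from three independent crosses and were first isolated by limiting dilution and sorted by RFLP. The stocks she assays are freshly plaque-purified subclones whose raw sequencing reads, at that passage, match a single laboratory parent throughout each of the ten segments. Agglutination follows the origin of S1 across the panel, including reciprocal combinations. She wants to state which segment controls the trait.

Question 1. When can a table of segment origins give a misleading answer?

It can mislead when dilution cloning and digests are the only support for the genotypes. A culture may start from several particles, and digests can overlook both a second parental version of a segment and mutations outside the restriction sites. Such stocks need sequencing and another round of purification before a trait is assigned.

Question 2. Does that concern apply to her panel?

It does not. The digests served only for initial sorting. She measured agglutination in re-purified subclones, and the raw reads from that same passage show one unaltered parental version of every segment. Agreement across separate crosses also makes a chance passenger in one tube an implausible explanation. Further cloning would repeat work already done.

Question 3. How should she analyse and report the data?

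She should make the usual comparison of phenotype with parental origin, segment by segment. Because agglutination follows S1 in both directions and in different backgrounds, she can report that S1 determines this difference between the two strains.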